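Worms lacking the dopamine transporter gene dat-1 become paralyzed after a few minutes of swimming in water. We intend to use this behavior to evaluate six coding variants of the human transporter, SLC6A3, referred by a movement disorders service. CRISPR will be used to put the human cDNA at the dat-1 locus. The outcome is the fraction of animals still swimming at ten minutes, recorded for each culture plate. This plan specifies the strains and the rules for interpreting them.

The first analysis will ask whether reference SLC6A3 rescues, and the answer may depend on the construct. A human cDNA bounded by the worm's own promoter and 3′ UTR can be intact, transcribed and still phenotypically null despite encoding a capable protein.

We will therefore reproduce the configuration that supports PTEN rescue at daf-18. The endogenous promoter will drive GFP::T2A joined in frame to the cDNA, followed by a stop codon and the unc-54 3′ UTR. The floxed selection cassette will remain behind it. Support comes from that gene alone, so success with a transporter must be checked.

Every session will include wild type, the reference line and a null made with the same guide and arms. We will accept incomplete rescue provided it stands well clear of variation among plates.

Failure will not be reported as lack of conservation on the strength of sequencing and RT-PCR. It will trigger array overexpression in dopamine neurons, where rescue would favor redesigning expression.

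After validation, the six variants and a transport-inactive control will be built identically and contrasted with reference SLC6A3.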